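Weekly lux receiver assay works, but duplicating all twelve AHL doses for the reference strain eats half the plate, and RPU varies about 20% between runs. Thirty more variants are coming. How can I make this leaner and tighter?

Drop the reference titration and normalize every dose to the reference without AHL. If yours is J23101 in a LuxR strain, AHL can repress it, so matching doses can inflate RPU. If it falls with dose in your existing runs, recalculate those the new way.

1. Keep four reference wells without AHL, two at the top dose as a check only, two nonfluorescent controls and two blanks. That leaves room for seven twelve-dose curves.

2. Make one curve your original receiver to track drift, and replicate across three days. Thirty variants then take fifteen plates.

3. Start from fresh colonies, regrow to a consistent exponential OD, and use one batch of medium and single-use AHL aliquots.

4. Fix the gain, limit evaporation, rotate positions, and calculate synthesis rates over the same OD window.

Check your old curves to locate the scatter. Shifting midpoints suggest AHL dosing, while whole curves scaling together suggest the reference. A 20% spread is fairly ordinary, so compare close variants on the same plate.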